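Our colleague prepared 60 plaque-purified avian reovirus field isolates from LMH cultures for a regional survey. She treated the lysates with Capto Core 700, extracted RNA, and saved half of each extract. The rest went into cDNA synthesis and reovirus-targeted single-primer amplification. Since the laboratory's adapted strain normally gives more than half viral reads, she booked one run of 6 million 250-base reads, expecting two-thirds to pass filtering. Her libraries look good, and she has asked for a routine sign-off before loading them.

These libraries should be remade from the saved RNA with a host rRNA depletion step.

Her budget depends on field isolates behaving like the adapted strain, and they usually do not. With her preparation, they tend to give 1–5% viral reads. Capto Core retains only material smaller than roughly 700 kDa, so big host RNAs probably travel with the virus and are then amplified. Plaque purification does not prevent this, because the RNA comes from the cells. At 2% viral, her 100,000 reads per isolate would give about 14× depth, and many genomes would be incomplete.

We recommend the following.

1. Start from the reserved extracts. For any that must be replaced, apply two rounds of resin to clarified lysate and extract the unbound fraction.
2. Bind DNA probes to the chicken 18S, 28S and mitochondrial RNAs, and cut the bound RNA with RNase H. Follow with DNase I and a bead cleanup. This is the change that matters most, as it usually makes viral reads the majority.
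3. Repeat cDNA synthesis, amplification and library preparation.
4. Map a shallow pilot of several field isolates to both host and virus. The expected gain is variable and has little published support beyond one laboratory, so she should use her own fractions.
5. Set raw reads per isolate to 200 × 23,500 / (usable read length × fraction passing × viral fraction). At 50%, a fair assumption for depleted, plaque-purified isolates, she needs about 56,000 each, or 3.4 million altogether. Her booking then has a comfortable margin. At 2%, the batch would need about 85 million.
6. Subtract host reads and assemble de novo. Accept a genome when it has ten segments, totals about 23.5 kb, and reaches roughly 30× on each segment, whatever its mean depth. Investigate oversized assemblies with divergent, well-covered duplicate segments as possible mixed strains.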